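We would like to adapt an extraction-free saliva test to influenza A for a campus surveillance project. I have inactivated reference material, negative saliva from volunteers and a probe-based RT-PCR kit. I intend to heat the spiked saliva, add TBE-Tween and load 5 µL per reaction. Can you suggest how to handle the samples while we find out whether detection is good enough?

Finish mixing at the buffer step, stand the tubes for five minutes or more, and load only the top liquid. With heated, buffered saliva spiked with inactivated SARS-CoV-2 and read by SYBR Green at N1, remixing for a uniform aliquot pushes Ct later and loses some positives. Settling recovers only part of the misses. The benefit isn't established for influenza or probe assays, but you shouldn't presume mixing is harmless.

Laboratories also get different results, so test it directly. Spike a range of individual salivas at about a million genome copies per mL, heat and buffer them, and halve each. Run one half just mixed and the other settled, with replicates on a shared plate. Your assay is affected if mixing reproducibly delays or abolishes amplification in even some donors.

Why would mixing hurt? Most likely it brings inhibitory particulates into the well, although debris could be interfering with pipetting or optical readings instead. You needn't resolve that, since each explanation calls for leaving the sediment behind. Start the influenza work with settled samples.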